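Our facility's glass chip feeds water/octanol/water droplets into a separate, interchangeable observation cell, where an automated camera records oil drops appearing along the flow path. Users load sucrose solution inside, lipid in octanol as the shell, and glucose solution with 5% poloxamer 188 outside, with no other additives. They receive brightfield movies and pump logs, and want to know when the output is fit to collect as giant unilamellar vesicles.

Free oil drops arise in two ways: octanol withdraws from an intact bilayer, or the vesicle bursts and leaves its oil behind. The camera's count cannot distinguish them.

1. **Test survival first.** Run a little material with inner calcein and a fluorescent membrane label. With no glycerol present, 5% poloxamer can cause bursting, although labs see anything from reliable survival to almost complete loss and the reason is unknown. Keep your recipe if filled vesicles are plentiful.

2. **Cut surfactant if they burst.** A bright field of escaped dye with oil and few vesicles is the sign. Try 0.1% w/v outside in 0.5 M glucose and 0.02% inside in 0.5 M sucrose. This may ease interfacial tension gradients. These and the following values come from one setup with roughly 16 µm droplets, so verify them on this instrument.

3. **Supply enough charged lipid.** Lasting oil caps mean separation has stalled. Begin at 25 mg/mL of 2:1 DOPG:DOPC. Lower charge demands more lipid, roughly 35 mg/mL at one-third DOPG.

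4. **Choose a shallow cell.** Its height should be droplet diameter divided by 1.2, because loosely confined droplets may not finish separating.

5. **Run slowly.** Keep total flow divided by cross-section near 1 mm/s, since fast flow hinders oil pocket formation. Use a wider cell for more output.

6. **Allow about 30 seconds.** Separation should take about 10 seconds or less. Estimate it by dividing the distance to full conversion by mean speed.

7. **Spin only if caps persist.** Use 2,000 × g for one minute. Expect about twice the size spread, and avoid harder spins, which fragment vesicles.

8. **Reconsider lipids if salt causes stalling.** Try a POPC-based mixture with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and centrifuge. Swapping all of it gives misshapen, unstable vesicles.

9. **Verify before collecting.** Recount filled vesicles, then confirm single bilayers by calcein release through α-hemolysin pores against an untreated control.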